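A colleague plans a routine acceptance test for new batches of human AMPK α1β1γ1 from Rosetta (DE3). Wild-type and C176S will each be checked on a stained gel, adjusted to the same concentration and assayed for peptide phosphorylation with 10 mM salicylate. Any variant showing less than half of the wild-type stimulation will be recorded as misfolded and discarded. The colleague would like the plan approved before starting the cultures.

Test C176S with A-769662 plus AMP before anything is discarded. This combination activates the untreated mutant synergistically, whereas salicylate alone is likely to fail a perfectly usable batch.

The reason is that salicylate acts through a pocket stabilised by phosphorylated β1-Ser108. In this expression system the mutant has no detectable phosphate there, and wild-type has roughly 60%. Because those levels were obtained from separate preparations and measurements, culture or detection differences could account for some of the contrast. Neither a stained gel nor a concentration reading will tell your colleague how much pSer108 is present, and making fresh mutant the same way should give the same weak response.

The revised procedure should run in this order.

1. Assay untreated mutant with vehicle, AMP, A-769662 and both activators together. Accept clear activation by the combination as evidence of function, even if the drug alone does little.
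2. Blot wild-type and mutant, purified in parallel, for pSer108, pThr172 and total β. Load CaMKK2-treated wild-type to show that the antibodies work. Expect only wild-type among the untreated samples to show pSer108.
3. Before comparing stimulation, try matching the proteins by incubating both with CaMKK2 and MgATP until both phosphorylation signals stop rising. After CaMKK2, either AMP or A-769662 activates C176S by itself.
4. Verify occupancy by mass spectrometry if available, as the substitution could alter antibody binding.
5. Repeat the salicylate assay on the matched pair.

If someone later needs phosphate-free Ser108, untreated C176S is a workable way to skip phosphatase treatment. It is not shown to be better than dephosphorylated wild-type, which remains the choice for work needing a native activation loop.

Approve the plan with the discard rule replaced by the two-activator test, and allow comparison with wild-type only after phosphorylation is matched.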